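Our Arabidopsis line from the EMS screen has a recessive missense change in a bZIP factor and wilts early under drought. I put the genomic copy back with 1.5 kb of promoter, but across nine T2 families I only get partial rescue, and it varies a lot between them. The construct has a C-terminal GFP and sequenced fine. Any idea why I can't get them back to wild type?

Variation between families suggests insertion-site effects and T2 segregation, but if even the best plants fall short, I'd suspect the construct too. In order of likelihood:

1. Expression is uneven or silenced. Choose families segregating 3:1 and retest homozygous T3s.
2. GFP impairs function, or regulatory sequence is missing. Rebuild untagged, with about 3 kb upstream and 1 kb downstream.
3. A second EMS mutation contributes. Backcross twice and check cosegregation.
4. The mutant protein interferes through dimerization or by repressing its targets. Even a recessive allele can do this, and a weak transgene may not outcompete it. Complement a null instead.

First, compare transgene RNA with water loss from detached leaves. Rescue that tracks expression supports the first cause, while a plateau suggests the others. If rebuilding fails, cross to a T-DNA null to test allelism, and suspect interference if both your line and the F1 wilt earlier than the null. For drought assays, equalize pot weights and randomize positions.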